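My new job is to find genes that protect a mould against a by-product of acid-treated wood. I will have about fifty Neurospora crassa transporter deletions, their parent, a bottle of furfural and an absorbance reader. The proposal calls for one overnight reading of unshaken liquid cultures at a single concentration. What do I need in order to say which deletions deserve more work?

I need more than that reading. A deletion can match its parent in still liquid yet be clearly furfural-sensitive on agar, so wells alone could cost me a hit. I'll run both formats untreated and at moderate and strong doses, since some differences are confined to one dose. Colonies get several days, and I'll compare each strain's treated-to-untreated extension ratio with the parent's. Germination, lag and growth get separate scores, because one can change alone. Any repeatable difference keeps a strain in, and I'll drop only those normal throughout.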